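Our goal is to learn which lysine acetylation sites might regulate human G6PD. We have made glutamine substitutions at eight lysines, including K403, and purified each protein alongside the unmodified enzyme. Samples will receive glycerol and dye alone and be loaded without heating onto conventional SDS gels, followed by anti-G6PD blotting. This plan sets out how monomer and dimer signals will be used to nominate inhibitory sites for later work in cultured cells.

The primary outcome will be the fraction of each lane in the slowest dimer band. Searching for dimer loss would miss inhibitory substitutions such as K403Q, which retains extra dimer despite being nearly inactive. Impaired structural NADP+ binding yields a persistent, slower, nonfunctional dimer, whereas active enzyme comes apart to approximately 70% monomer.

All proteins will be incubated at 850 nM in 50 mM Tris (pH 7.4) and 150 mM NaCl for 30 minutes at 23 °C. We will quantify the monomer and each of the three possible bands near 116 kDa separately, correct for background, and normalize each to their combined intensity. At least three independent runs will enter a one-way ANOVA with Dunnett's comparisons against wild type.

A site will be nominated when its mimic gains slowest dimer and loses monomer. Mimics resembling wild type will remain unranked pending activity and thermostability measurements.

Agreement between laboratories is incomplete, so we will first verify that K403Q shows this pattern in our hands. Nominees must lose the shift when fully denatured, and will be confirmed by enzyme assay and size-exclusion chromatography.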